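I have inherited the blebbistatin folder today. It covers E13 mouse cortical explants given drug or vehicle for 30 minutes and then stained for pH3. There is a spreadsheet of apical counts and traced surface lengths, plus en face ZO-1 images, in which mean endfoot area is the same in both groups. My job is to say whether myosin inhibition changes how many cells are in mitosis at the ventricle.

Ordinarily I would compare mitoses per 100 μm, which misleads if the drug stretches the surface. Brief nocodazole can lengthen it 1.2–1.3-fold and cost about 20% of the density, so those values need multiplying by the measured expansion. Reports on that vary, which makes each tissue worth checking. Here the ZO-1 images answer it: the endfeet are no larger, so the cells have not spread. I will calculate 100 × count / traced length in μm for each explant and compare the groups as they stand.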